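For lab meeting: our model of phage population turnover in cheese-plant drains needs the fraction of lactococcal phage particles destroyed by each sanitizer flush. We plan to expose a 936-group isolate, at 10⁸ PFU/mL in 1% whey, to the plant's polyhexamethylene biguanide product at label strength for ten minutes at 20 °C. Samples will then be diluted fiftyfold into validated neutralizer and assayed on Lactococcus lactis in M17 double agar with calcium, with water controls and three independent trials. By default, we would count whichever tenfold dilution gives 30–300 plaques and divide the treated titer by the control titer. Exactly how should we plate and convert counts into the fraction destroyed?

The treated-to-control titer ratio measures particle survival only if a plaque represents the same number of viable particles in both samples. Continued killing and inhibition of the lawn are covered by the validated neutralizer, while water controls account for ordinary handling losses.

However, polyhexamethylene biguanide is a polycation that can bridge negatively charged phage and whey proteins. A clump containing ten viable phage makes one plaque, mimicking 90% destruction, and neutralization need not separate it. At 10⁸ particles/mL, a diffusion-limited rate constant near 10⁻¹¹ mL/s allows less than one phage-to-phage collision per particle in ten minutes, so direct clumping should be modest. Capture in whey flocs could be much greater, because protein far outweighs phage. Its extent with this product is unknown, but it would affect only treated samples and recur in all three trials. It matters for turnover because trapped phage may later be released.

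Plating should therefore include a dispersal step. Both neutralized samples should be mixed in high-salt buffer with nonionic detergent, under conditions that preserve the control titer, without discarding any sediment. Then 0.1 mL of each tenfold dilution is plated in duplicate with host in calcium-supplemented M17 overlays and incubated overnight at 30 °C. For plates with 30–300 plaques, titer equals mean count × 50 × all further dilution factors ÷ 0.1 mL. Each trial gives a surviving fraction S, treated over control, and the estimated loss is one minus the geometric mean of the three S values.

Because that buffer is not guaranteed to work, dispersal should be checked once, for example by microscopy of fluorescently prelabeled phage carried through both treatments. If treated phage are as well dispersed as controls, 1 − S reasonably estimates the fraction inactivated. If clumps persist, it risks overstating destruction and should enter the model only as an upper bound.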